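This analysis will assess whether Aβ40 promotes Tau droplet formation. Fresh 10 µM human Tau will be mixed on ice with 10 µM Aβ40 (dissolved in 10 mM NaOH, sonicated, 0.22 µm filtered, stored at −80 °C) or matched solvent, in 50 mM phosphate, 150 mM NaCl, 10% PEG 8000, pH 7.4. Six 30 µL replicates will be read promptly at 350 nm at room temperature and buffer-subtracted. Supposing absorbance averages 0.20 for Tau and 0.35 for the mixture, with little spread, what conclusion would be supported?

At 350 nm neither protein absorbs appreciably, so I am looking at scattering, and Tau in 10% PEG can reasonably be expected to form droplets. The question is where the extra 0.15 comes from.

My first thought is that Aβ40 might form particles of its own, which subtracting buffer would not remove. How much would that take? At 10 µM, Aβ40 is only about 0.043 mg/mL, against roughly 0.46 mg/mL for full-length Tau. To add three quarters of Tau's signal with a tenth of its mass, over the short path of a 30 µL sample, much of the peptide would have to form large, strongly scattering particles almost immediately. Yet it was dissolved in alkali, sonicated and filtered, which minimises seeds, then mixed cold and read promptly. Aβ40 at this concentration usually takes hours or longer to aggregate substantially without agitation. PEG may speed that up, but monomers and small oligomers scatter very little. An Aβ40-only well would document this cheaply, and I would expect it to read near the blank.

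I also wonder about the NaOH, since Tau condensation responds to pH and salt. However, the comparison receives matched solvent, and 50 mM phosphate readily buffers a modest addition, so that does not explain the difference.

Finally, turbidity depends on particle size as well as amount, and does not report fluidity. The 75% rise therefore cannot be translated into 75% more droplets, and seeing round, fusing bodies under a microscope would confirm that they remain liquid.

I would conclude that the result supports Aβ40 promoting Tau condensation under these crowded conditions, most likely by producing more or larger droplets. Independent Aβ40 aggregation is unlikely to account for an increase of this size so soon after mixing.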